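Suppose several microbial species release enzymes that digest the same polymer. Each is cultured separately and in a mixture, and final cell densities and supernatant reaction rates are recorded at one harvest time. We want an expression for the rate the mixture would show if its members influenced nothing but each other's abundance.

Most people would multiply monoculture output per cell by mixed abundance. But enzyme accumulation can saturate with density n, following V(n) = un/(K + n), with plateau u and half-saturation density K. Scaling from solo density a to mixed density m gives um/(K + a), which is (K + m)/(K + a) times the correct V(m). On the plateau, halving a population therefore halves the prediction while real activity barely moves.

So measure every species' curve alone, spanning both densities, and predict ΣVᵢ(mᵢ). Keep the plain monoculture sum as a benchmark, since it suffices when all remain saturated.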